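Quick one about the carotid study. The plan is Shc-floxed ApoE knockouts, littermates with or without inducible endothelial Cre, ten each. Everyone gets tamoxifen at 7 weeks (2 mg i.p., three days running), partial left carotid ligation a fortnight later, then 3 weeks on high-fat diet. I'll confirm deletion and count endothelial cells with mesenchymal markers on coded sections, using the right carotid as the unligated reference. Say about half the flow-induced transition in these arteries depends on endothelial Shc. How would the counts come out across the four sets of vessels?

You'd expect the most marker-positive endothelial cells in the Cre-negative left carotids, an intermediate count in the Cre-positive left carotids, and similarly low counts in both sets of right carotids.

The one thing I'd wonder about is activated Cre itself, since it can stress endothelium and only one group has it. To mimic your effect, though, it would have to cause a lasting change big enough to halve the flow response. You're giving a short pulse to largely quiescent arterial endothelium, then waiting two weeks before ligation and five before counting, so that's unlikely. Both groups get tamoxifen, and lingering general injury should also show in the Cre-positive right carotids.

So the expected pattern holds, with Shc loss halving the rise above baseline. Purely for illustration, if both right carotids sit at 2% and the Cre-negative left reaches 30%, the Cre-positive left should be around 16%, or a little higher if deletion is incomplete. Compare each mouse's left-minus-right difference between genotypes, and that's where you'll see the half.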